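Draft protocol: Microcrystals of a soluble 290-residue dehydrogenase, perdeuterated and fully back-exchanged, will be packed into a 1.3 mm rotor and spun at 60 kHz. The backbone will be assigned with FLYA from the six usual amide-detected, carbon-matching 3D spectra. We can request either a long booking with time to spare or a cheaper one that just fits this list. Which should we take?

Comments: Every connection in this scheme is inferred by matching values among hundreds of candidates. As a pool grows, chance matches multiply, until even precise measurements permit several arrangements. Here, overlapping amides would obscure which carbons belong together, while similar carbon shifts would offer rival neighbors. The short booking could end with clean spectra and a mostly unassigned enzyme.

This probably explains why membrane proteins of similar length can stall near one quarter assigned. One additional linking pair can roughly double that, with little gained from more. For your microcrystals it is only a suspicion, but I would take the long booking and test it.

1. Reserve time for all six spectra and one complete extra pair.
2. Record (H)CANH, then estimate the longer experiments' sensitivity from short trials.
3. Finish the six and run FLYA at once. Nearly complete coverage that survives inspection would let you release the spare time.
4. Otherwise, record 4D (H)COCANH and (H)(CO)CACONH if signal permits, or the 3D pair linking each amide to the preceding and following nitrogens, and rerun.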